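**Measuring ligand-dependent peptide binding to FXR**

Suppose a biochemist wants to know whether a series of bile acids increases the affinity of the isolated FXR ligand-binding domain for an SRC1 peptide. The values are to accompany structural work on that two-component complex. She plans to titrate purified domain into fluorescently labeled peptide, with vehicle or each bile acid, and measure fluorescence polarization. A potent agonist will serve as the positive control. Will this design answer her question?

Polarization rises when the labeled peptide binds the larger protein and tumbles more slowly. The curve therefore reports binding between the components in the well.

Cellular recruitment assays need more thought. In HeLa two-hybrid experiments, weaker bile acids can appear inactive at FXR until RXR is cotransfected, so negative results call for a comparison with and without it. Here, however, the question concerns what FXR binds by itself, which purified protein measures directly. Adding RXR would change the question. She should run the titrations as designed and fit the affinities normally.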